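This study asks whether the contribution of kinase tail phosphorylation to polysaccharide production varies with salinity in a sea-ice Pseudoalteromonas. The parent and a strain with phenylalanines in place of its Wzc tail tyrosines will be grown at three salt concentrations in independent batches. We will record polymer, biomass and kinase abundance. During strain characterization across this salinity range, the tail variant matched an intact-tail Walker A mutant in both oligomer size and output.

We will treat the phenylalanine variant as the unphosphorylated form. That interpretation fails when tail hydroxyls stabilize contacts between subunits, since substitution can then reproduce the effect of phosphorylation and invert the conclusion. Such a case would call for inferring direction from inactive-kinase, phosphatase and double mutants with native tails. Our variant already agrees with the inactive kinase in assembly and production, so the ordinary two-strain comparison is appropriate.

The response will be the logarithm of polymer per unit biomass, with technical replicates averaged within each culture. We will fit a linear model containing strain, salinity, their interaction and batch. The interaction is the primary test of whether the contribution of phosphorylation depends on salt.

For each salinity, we will report the mutant-to-parent ratio with its 95% confidence interval. Ratios above one will indicate that phosphorylation restrains production, and ratios below one will indicate that it promotes production. Intervals spanning one will leave the direction unresolved. Kinase abundance will be reported alongside these estimates.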